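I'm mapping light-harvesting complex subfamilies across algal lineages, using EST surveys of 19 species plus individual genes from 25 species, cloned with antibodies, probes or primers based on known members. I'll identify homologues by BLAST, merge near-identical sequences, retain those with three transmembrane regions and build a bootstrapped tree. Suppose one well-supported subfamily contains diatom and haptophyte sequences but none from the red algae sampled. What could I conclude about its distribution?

For a red algal gene to reach your tree, it has to be transcribed in the culture harvested, captured in a library or by a probe, recognised by BLAST and passed by your filters. The main loss comes at the start. ESTs sample transcripts roughly in proportion to abundance, so the main antenna proteins turn up readily, while members induced by high light, iron limitation or a particular life stage may never appear. As a rough illustration, a transcript making up one in 10,000 messages would be missed about 60% of the time in 5,000 ESTs. Cultures grown under similar conditions could all miss the same subfamily.

The individually cloned genes don't fill that gap. Antibodies, probes and primers based on known members favour their close relatives, so a divergent subfamily could go unseen in any number of species. Those species add evidence of presence but very little of absence.

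Further losses come during filtering. BLAST should recognise most true family members, and merging near-identical sequences is unlikely to erase a subfamily if you keep the species labels. The three-helix rule matters more, because a partial EST from a perfectly good gene can fail it. Bootstrap support then describes only the sequences that survived.

You could conclude that the subfamily occurs in the diatoms and haptophytes sampled and was not detected in your red algal data. You couldn't conclude that red algae lack it, that it is confined to those two groups, or that it arose after their plastids were acquired from red algae. To test absence, search complete red algal genomes from several lineages with a subfamily profile, including the unannotated DNA, and place your discarded fragments on the tree. One convincing red algal member would establish presence, whereas consistent absence from genomes would still leave loss in red algae and later origin as alternatives.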